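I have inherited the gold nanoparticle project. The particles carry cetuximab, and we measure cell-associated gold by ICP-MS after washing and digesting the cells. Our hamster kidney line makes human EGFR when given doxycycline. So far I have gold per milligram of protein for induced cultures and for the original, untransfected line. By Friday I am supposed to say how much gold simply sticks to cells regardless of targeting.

The usual move is to call the untransfected value stickiness, but that assumes those cells offer cetuximab nothing to bind. They may make hamster EGFR, and the antibody's failure on mouse EGFR cannot settle that. The spectrometer counts receptor-bound gold along with everything else. Omitting doxycycline would leave any hamster receptor in place too.

So I need competition within each culture. Induced and untransfected cells will each get vehicle, particles, or particles with free cetuximab present from an hour beforehand. I'll start near 80 µg/mL and increase it until gold stops falling. After normalizing to protein and removing each vehicle blank, I have unblocked U and blocked B. My stickiness estimate is B, while U − B is receptor-dependent gold. An isotype competitor should do nothing, and particles coated with irrelevant antibody should land near B.

If untransfected cells repeatedly lose gold on blocking, I'll stain them for EGFR, though only knockdown or knockout would confirm the cause. The hamster evidence is slim and doesn't come from gold particles, so I must measure the share myself.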